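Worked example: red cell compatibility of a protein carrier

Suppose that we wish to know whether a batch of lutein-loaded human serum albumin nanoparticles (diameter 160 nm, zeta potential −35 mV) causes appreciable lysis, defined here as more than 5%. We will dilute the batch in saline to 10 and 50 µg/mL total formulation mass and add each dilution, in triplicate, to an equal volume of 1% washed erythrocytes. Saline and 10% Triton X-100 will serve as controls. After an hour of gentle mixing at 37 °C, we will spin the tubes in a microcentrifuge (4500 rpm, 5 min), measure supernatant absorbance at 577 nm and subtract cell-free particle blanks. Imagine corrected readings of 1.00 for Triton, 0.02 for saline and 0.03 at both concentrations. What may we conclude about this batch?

Your readings give (0.03 − 0.02)/(1.00 − 0.02), or about 1% hemolysis at both concentrations. Reaching 5% would take a corrected absorbance of about 0.07, so the question is whether anything could have removed roughly 0.04 of real signal.

One possibility is that the particles bind released hemoglobin and carry it into the pellet. After mixing, you have 0.5% red cells, which hold roughly 1.6 mg/mL hemoglobin. Making 5% lysis look like 1% would mean removing about 65 µg/mL, yet the particles are present at only 5 or 25 µg/mL. They would have to capture about 13 times their own mass at the low dose and more than twice their mass at the high dose, whereas a surface coat on particles this size would amount to a fraction of their mass. They would also have to sediment, and five minutes at roughly 1,500 to 2,000 × g should leave most dispersed 160 nm albumin particles in suspension, where any bound hemoglobin would still absorb. This is far too small an effect to change the result.

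The other possibility is optical interference. Lutein absorbs mainly around 445 nm and very little at 577 nm, while your particle blanks account for scattering. The blanks could overcorrect if particles stuck to the cells and left the supernatant, but at these concentrations their whole contribution should be small. The identical readings across a fivefold dose range also argue against a sizeable error.

You may conclude that this batch causes no appreciable lysis under the conditions tested: about 1% above saline, comfortably below your 5% limit. Report this for final concentrations of 5 and 25 µg/mL, since adding the cells halves your dilutions, and for one hour at 37 °C with washed erythrocytes.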